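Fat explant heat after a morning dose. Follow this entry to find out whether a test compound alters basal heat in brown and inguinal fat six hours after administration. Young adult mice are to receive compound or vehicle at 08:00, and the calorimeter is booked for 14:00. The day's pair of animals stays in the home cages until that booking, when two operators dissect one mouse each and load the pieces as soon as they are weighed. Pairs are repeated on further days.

Use the ordinary fresh-tissue procedure. A six-hour gap causes trouble when dissected mouse brown or inguinal fat spends it on ice, which lowers basal heat output. In this schedule the fat spends those hours inside a living mouse and then goes directly into the instrument, so there is no cold storage to affect it.

1. Prepare vials of high-glucose DMEM with GlutaMAX, HEPES and 1% BSA. The medium supplies fuel and buffers the pH during recording.
2. Reserve some vials for medium alone. These blanks measure the background signal that does not come from tissue.
3. At 14:00, euthanize the pair under the approved protocol and remove the interscapular brown and inguinal depots. Trim away adhering muscle, since its heat would otherwise be credited to fat.
4. Cut brown fat into pieces of about 4–22 mg and inguinal fat into pieces of about 40–175 mg. Inguinal pieces are larger because that depot gives less heat per gram.
5. Weigh each piece and place it in its vial. The weight lets you compare pieces of unequal size.
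6. Load samples and blanks together, so that both animals are measured under the same conditions.
7. Equilibrate for 30 minutes and allow another 15 for stabilization. Inserting vials disturbs the heat signal, and it needs this time to settle.
8. Record basal heat, subtract the mean blank and divide by tissue mass. Average the pieces from each depot of each mouse, because the animal is what received the dose.
9. Keep brown and inguinal results separate, as the depots have different baselines and need not respond alike.

Keep the 08:00 dose and the 14:00 dissection as scheduled. When all pairs are complete, report the compound-minus-vehicle difference in heat per gram for each depot as the effect of treatment.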